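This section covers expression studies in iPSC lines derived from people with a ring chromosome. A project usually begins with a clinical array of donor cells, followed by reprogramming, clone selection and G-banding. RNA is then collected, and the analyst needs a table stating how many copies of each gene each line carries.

Measure copy number in every line at the passage you study. Donor arrays and banding together cannot establish it, because rings can lose large segments despite stable fibroblasts and a ring in every metaphase.

1. Split one early harvest for DNA and RNA, since ring content can change within a passage.
2. Run a SNP copy-number array on each line and compare it with the donor's, since sibling clones can diverge.
3. Calculate mean copies from each log2 ratio L as C = 2 × 2^L. Calibrate on known regions, because arrays compress signal.
4. Give one-copy or two-copy labels only within noise, because cultures can be mixed. A simple loss affects a fraction of about 2 − C. Exclude or continuously model intermediate values, and list gains separately.
5. Inspect heterozygosity and the other chromosomes, because duplication of the normal homologue can replace the ring, and trisomy 12 or 17 can arise.
6. Prefer the matched array when metaphase counts disagree, because it samples the whole culture, as the RNA does.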